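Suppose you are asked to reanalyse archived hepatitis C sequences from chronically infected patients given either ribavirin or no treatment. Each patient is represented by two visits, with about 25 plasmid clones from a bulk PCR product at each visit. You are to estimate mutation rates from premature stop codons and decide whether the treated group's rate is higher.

**1. Why might adding up all the stops mislead you?**

That sum treats each stop as a lethal, newly made mutation. Copies with a common origin turn one event into several, which could create or hide a group difference. Identical stops can appear across visits in acute hepatitis C, and among tens of individually sequenced genomes they most likely trace to one mutation. In this archive, matching clones could also come from one amplified template or an early PCR error.

**2. Can you simply keep one copy per patient and position?**

No. That default is meant for individually sequenced genomes from acute infection, and it has not been established for clones or chronic disease. It also fails at editing hotspots. In HIV-1 cellular DNA, APOBEC3 creates matching stops independently, so keeping one of each can remove most of the stops. Look first for signatures such as G-to-A changes at tryptophan codons, and calculate a separate rate for those sites. Combine their copies only when there is evidence of relatedness, such as rare shared mutations that editing would not explain.

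**3. How should you make the comparison?**

Record the patient, visit, position and adjacent bases of every stop. For each repeat, calculate:

Expected copies = genomes sequenced × typical rate of that substitution.

Remember that the clones may represent fewer original genomes. Treat a repeat as one event if it greatly exceeds expectation, falls outside editing contexts and belongs to a single patient. Presence at both visits adds support. Put other repeats in a separate analysis as possible hotspots, artifacts or chance matches, merging only those with evidence of common descent.

Divide each patient's events by the stop-creating opportunities sequenced at retained sites. Because reverse transcription and PCR errors and singly sampled inherited stops remain, treat this as a comparative index. Compare the groups with and without merging, and claim a difference only if it holds both ways.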